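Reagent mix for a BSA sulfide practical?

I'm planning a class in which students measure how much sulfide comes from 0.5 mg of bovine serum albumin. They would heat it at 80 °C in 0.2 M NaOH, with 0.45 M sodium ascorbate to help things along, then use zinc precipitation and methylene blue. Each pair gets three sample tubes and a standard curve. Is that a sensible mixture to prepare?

**Best answer:** Skip the ascorbate, switch to roughly 0.2 M trisodium phosphate and get the zinc in before heating. BSA releases sulfide in hot base by itself, and ascorbate under your conditions makes the final blue much weaker. It could be buffering the base or hampering sulfide recovery. That question is open, but leaving it out works regardless.

Phosphate gives about the same yield as plain NaOH, with closer replicates. Zinc added after heating misses around 80% of the signal. Have students cap their protein, phosphate and zinc together, then heat at 95 °C for 45 minutes.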